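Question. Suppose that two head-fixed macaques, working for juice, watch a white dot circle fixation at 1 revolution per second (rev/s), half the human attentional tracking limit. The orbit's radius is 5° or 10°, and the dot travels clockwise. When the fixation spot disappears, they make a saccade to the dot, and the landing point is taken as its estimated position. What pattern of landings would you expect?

Model answer. The speed is justified by what attention can follow, but the data come from a movement. A response can become inaccurate well before the ability it is meant to report on fails, and its errors are then credited to that ability.

Here the response is a saccade. In humans, for unknown reasons, saccades land inside the orbit at rates well below the tracking limit, and the shortfall appears to follow linear speed, 2π × radius × rate. These dots travel at 31 and 63°/s, giving human gains (amplitude divided by radius) near 0.80 and 0.69. I would suspect undershoot in macaques too, proportionally worse on the larger orbit, which could be mistaken for compressed perception.

The speed ceiling should therefore come from acceptable gain. For 0.85, start at 20°/s, which means 0.64 rev/s at 5° and 0.32 rev/s at 10°. Since these are human values, pilot each monkey with stationary dots and speeds on either side of the ceiling. Blank the dot at saccade onset, keep the short saccades, and reset the ceiling from each animal's gain curve.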